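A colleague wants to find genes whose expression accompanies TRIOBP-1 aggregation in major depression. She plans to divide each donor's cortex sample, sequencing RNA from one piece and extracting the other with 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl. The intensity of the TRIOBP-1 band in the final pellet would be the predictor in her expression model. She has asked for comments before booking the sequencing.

The predictor needs changing, because her associations could come out with the wrong sign. Despite the salt and detergents, this is a mild preparation, which leaves actin alongside aggregates in rodent brain. TRIOBP-1 binds actin. In cortex from at least some depression donors, its mild-pellet signal is around half the control level, although stringent pellets reveal it much more frequently in patients.

After Triton extraction, she should wash twice in 1.6 M sucrose with Triton, digest for 16 hours with DNase I in 1 M NaCl with magnesium and calcium, wash without enzyme, and finish with two washes in 0.5% sarkosyl. These steps need cold buffers and 45-minute spins at 130,000 × g. A pilot on brain with known DISC1 aggregates should show both actin and DISC1 in the input, but only DISC1 in the pellet.

TRIOBP-1 that survives is probably aggregated, though it may be too faint for densitometry. I recommend calling each stringent band present or absent on coded blots, and using that call as her predictor.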